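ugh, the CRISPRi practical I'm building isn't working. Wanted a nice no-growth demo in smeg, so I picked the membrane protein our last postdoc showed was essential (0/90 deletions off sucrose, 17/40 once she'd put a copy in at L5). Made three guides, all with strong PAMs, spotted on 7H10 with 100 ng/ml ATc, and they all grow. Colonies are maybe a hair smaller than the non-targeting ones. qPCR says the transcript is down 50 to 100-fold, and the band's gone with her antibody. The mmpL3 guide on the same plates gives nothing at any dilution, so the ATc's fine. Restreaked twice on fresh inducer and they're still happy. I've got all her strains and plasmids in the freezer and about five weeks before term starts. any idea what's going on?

Your CRISPRi looks fine, and the gene may well not be essential. Her counts show that deletions were easier to recover with a second copy, but a viable mutant can lose out to wild-type siblings or die on sucrose. Unless she also tried removing that copy, essentiality was never established.

The other real possibility is that the cells need very little of the protein. Some mycobacterial essentials tolerate almost complete knockdown, and a blank Western doesn't mean none is left. More guides probably won't help. You can test both in about two weeks:

- Confirm the native deletion in her complemented strain, then swap the L5 copy for a differently marked empty vector, with an equal amount of a wild-type version alongside. Select only for the incoming marker, without sucrose, and wait for slow growers. Check for loss of the old marker, as double integrants happen, and confirm the gene is gone by PCR and ideally Southern blot. Similar numbers of true swaps mean it's dispensable on that medium, and you have your null. Only wild-type swaps supports essentiality, while very rare nulls may carry suppressors.
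- Spot your knockdowns and the non-targeting control on her selection medium, with and without sucrose and ATc. Killing that needs both would explain her 0/90.

For the practical, use mmpL3 as your no-growth demo, since it already works. If you want a second target, clone two or three guides each against inhA and rpoB now and keep the best. Use fresh ATc plates kept in the dark, and have students spot tenfold dilutions so escapers don't confuse things.

I'd keep one of your current strains in too. Depending on the swap, it's a nice lesson in either misleading failed knockouts or essentiality versus vulnerability.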